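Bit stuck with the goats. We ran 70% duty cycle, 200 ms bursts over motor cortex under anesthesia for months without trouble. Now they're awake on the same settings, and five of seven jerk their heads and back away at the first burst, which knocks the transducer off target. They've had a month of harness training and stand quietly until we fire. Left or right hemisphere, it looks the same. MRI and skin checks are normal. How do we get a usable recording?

Lower the intensity for each goat. Settings that are harmless under anesthesia can disturb awake animals, however well trained. They may feel it on the scalp, which gets the beam before the skull attenuates it, or hear the pulse edges. A motor effect should change with hemisphere.

Give about five bursts at a quarter of your present intensity (half the pressure), lowering and retesting until the goat stays undisturbed. Some may need nearer a tenth, though goat limits are uncertain. Use food rewards and masking sound. Begin with the two calm goats, as the others may now anticipate it. Match each final intensity in an off-target control, and recheck efficacy by EMG, since limbs may not visibly move.

If reactions persist, fire uncoupled at low power, then coupled over a nonmotor site. Flinching uncoupled implicates equipment noise. To reduce skull-conducted sound, try a continuous 200 ms burst with 10–20 ms smooth ramps. About 84% of the pulsed pressure gives similar energy, but retest tolerance. If ramping doesn't help, recouple without bubbles and try lidocaine cream. Failing that, use light sedation.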